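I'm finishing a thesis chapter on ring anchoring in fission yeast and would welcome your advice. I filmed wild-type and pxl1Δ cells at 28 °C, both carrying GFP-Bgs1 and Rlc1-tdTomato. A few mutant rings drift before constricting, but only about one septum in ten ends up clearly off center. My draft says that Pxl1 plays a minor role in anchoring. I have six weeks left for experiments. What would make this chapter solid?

Most people would first film more cells from these two strains, trusting the shared markers to cancel out. That would leave the main problem untouched. GFP-Bgs1 partially suppresses sliding and septation defects in pxl1Δ, whereas wild-type septa are centered regardless. Your difference is therefore probably too small. The fusion reportedly helps an rng2 mutant too. A more stable or active Bgs1 might secure rings sooner, but that explanation is unproven.

Here is how I would spend the six weeks.

1. Start crosses now to obtain wild type and pxl1Δ with untagged Bgs1. Keep Rlc1-tdTomato in them so that they match your existing pair. These are the strains your conclusion depends on.
2. Grow all four side by side on at least three occasions, and score them with Calcofluor White.
3. Measure each cell's length, L, and the distance from its septum to the nearer end, d. Show the distribution of 100 × (L/2 − d)/L and the proportion over 10%. Keep separate totals for singly septated and multiseptated cells. Without the tag, expect around three in ten mutant septa over the cutoff and nearly half the cells septated.
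4. Use the pair with untagged Bgs1 for your headline number. Then compute (tagged mutant − tagged control) − (untagged mutant − untagged control) for each defect frequency, with a confidence interval across repeats. Values below zero indicate rescue. Measure this yourself, since the evidence covers a single construct.
5. Film the new pair about every three minutes from spindle appearance to confirm sliding. Check Rlc1-tdTomato and any spindle marker by comparing stained septa against a completely untagged deletion. Avoid switching to Cdc15-GFP, which is lethal with pxl1Δ.

Remove "minor" from the draft today. If the crosses run late, say that Pxl1 contributes to anchoring and that your measurement, made in GFP-Bgs1 cells, probably underestimates that contribution.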